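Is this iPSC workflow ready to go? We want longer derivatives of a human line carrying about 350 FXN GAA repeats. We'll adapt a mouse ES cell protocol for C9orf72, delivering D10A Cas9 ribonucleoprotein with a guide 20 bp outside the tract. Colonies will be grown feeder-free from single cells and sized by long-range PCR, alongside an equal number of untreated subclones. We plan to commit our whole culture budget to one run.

Most people would worry about mistaking spontaneous length drift for editing, but your untreated subclones will measure that.

My concern is that the protocol's success belongs to another sequence in another cell type. A lesion that makes one repeat grow can leave a different one unchanged. The reason is unknown, so there is no dependable way to predict which repeats will respond.

Your borrowed lesion is the nick. In mouse ES cells it expands C9orf72, but may give nothing at the triplet repeats FXN and TCF4. For human iPSCs this is only a suspicion, but if it holds, you would spend the budget recovering your starting allele.

In the mouse cells, the better starting point for FXN is one adjacent double-strand break from wild-type Cas9 ribonucleoprotein. Most tracts stay the same, and around 3% of clones can gain 100–240 repeats. Support for that figure is slim, and results vary between labs, so run a pilot before committing.

Compare nuclease with nickase using the same guide, on both sides of the tract if you can. Allow about 100 colonies per condition for a 95% chance of at least one expansion at 3%, or 300 at 1%. Don't score a missing PCR band as a gain, since a primer site may be deleted. Confirm candidates with long reads, sequence their flanks, and scale up whichever treatment beats the untreated background.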